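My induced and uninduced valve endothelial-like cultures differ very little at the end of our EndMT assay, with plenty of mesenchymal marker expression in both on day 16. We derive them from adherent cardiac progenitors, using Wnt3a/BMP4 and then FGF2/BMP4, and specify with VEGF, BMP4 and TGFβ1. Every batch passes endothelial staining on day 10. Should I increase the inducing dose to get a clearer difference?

Fix the baseline before raising the dose. Your controls have probably undergone the transition too, since specification with BMP4 and TGFβ1 can yield unstable cells that still pass on day 10.

Start again, giving day-4 progenitors E6 containing only VEGF at 100 ng/mL. After day 10, maintain the reference wells at that same concentration while inducing the others.

Judge the new batch at the endpoint, when uninduced cells should remain cobblestoned and positive for PECAM1 and nuclear NFATC1. Findings differ between laboratories, as does the onset of drift, so follow your own cultures over time.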